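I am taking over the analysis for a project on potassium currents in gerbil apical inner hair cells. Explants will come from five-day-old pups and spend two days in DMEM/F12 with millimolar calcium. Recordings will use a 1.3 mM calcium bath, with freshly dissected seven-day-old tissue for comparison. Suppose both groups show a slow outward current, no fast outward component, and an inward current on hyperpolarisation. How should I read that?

No fast current and an inward rectifier in a cultured cell make me think of regression. That happens when apical inner hair cells from young post-hearing gerbils are kept in millimolar calcium. They remain recordable but lose BK current by about day 5, and on thinner evidence I_K1 can return. The calcium suppresses the resting transducer current that helps maintain mature BK current.

But these pups are five days old at dissection, and the tissue is only seven days old at recording. Gerbils begin to hear at around twelve days. Pre-hearing cells normally lack BK current and express I_K1, so these cells have no mature profile to lose. I can do the ordinary analysis.

First, I'll confirm ages from the litter records and apply our usual criteria for seal quality and series resistance.

Second, I'll subtract linear leak, taking care not to estimate it over voltages where the inward rectifier is active.

Third, I'll read the current near −25 mV, 1.0 ms into the step. That separates any fast BK current from the slow current, and I expect essentially none at this age.

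Fourth, I'll measure the slow outward current late in the step, using the same time window for every cell.

Fifth, I'll examine hyperpolarising steps from −64 mV and check that the inward current activates quickly and rectifies as I_K1 should.

Sixth, I'll compare amplitudes between cultured and fresh cells, allowing for cell capacitance and keeping track of which animal each came from. The fresh seven-day-old tissue is the right reference because its age matches.

There is no reason to lower calcium to preserve a current that has yet to develop, and 1.3 mM is right for the recording bath. If both groups look as supposed, I'll report normal pre-hearing potassium currents and keep our usual medium.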